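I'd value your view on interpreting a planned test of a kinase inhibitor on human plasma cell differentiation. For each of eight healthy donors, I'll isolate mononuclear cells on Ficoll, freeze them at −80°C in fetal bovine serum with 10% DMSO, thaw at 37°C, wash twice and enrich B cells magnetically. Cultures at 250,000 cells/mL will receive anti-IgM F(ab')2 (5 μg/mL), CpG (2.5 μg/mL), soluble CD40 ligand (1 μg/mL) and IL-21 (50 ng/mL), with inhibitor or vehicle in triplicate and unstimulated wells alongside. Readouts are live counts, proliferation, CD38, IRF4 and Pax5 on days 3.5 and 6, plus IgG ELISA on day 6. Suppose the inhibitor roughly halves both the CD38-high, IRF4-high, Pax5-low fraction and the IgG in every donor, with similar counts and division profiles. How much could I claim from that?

Fewer plasma cells could reflect killing or slowed division, since differentiation is linked to division, but similar live counts and division profiles argue against both. Freezing and donor variation are shared by each inhibitor and vehicle pair, and eight concordant donors give a two-sided sign-test P of about 0.008. IgG falls in proportion to the gated fraction, which fits fewer secreting cells with similar output each. Attributing this to the intended kinase would need an unrelated inhibitor or genetic evidence.

You could claim that, under this stimulation, the compound roughly halves human plasmablast/plasma cell differentiation and the accompanying IgG output through day 6, without appreciably impairing proliferation or survival.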